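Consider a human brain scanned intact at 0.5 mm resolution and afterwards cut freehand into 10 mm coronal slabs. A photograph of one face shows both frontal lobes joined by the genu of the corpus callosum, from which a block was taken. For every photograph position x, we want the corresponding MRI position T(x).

Suppose the knife passes at depth z after the hemispheres have shifted along the front-to-back axis by a and b. The exposed tissue originally lay at z − a on the left and z − b on the right. MRI depth therefore changes abruptly by a − b near the midline, while fissure movement adds a sideways offset. No gently curved surface reproduces this.

Within a hemisphere, however, deformation remains smooth. Hence estimate T_left and T_right separately, each with its own 3D mask, by minimizing differences in local self-similarity (MIND) descriptors.

After rigid and affine fitting, write each mapping as A(x) + Σ c_k φ(|x − x_k|), where A is affine, φ is Gaussian and the x_k are about 32 control points. Fit the vectors c_k in-plane first. Since those components cannot correct depth, finish by varying all three together, accommodating depth displacements of at least 7 mm.

The genu is continuous, so set T = wT_left + (1 − w)T_right, with w descending smoothly from one to zero across it. The assumed shear is unproven, so check T against independent landmarks.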